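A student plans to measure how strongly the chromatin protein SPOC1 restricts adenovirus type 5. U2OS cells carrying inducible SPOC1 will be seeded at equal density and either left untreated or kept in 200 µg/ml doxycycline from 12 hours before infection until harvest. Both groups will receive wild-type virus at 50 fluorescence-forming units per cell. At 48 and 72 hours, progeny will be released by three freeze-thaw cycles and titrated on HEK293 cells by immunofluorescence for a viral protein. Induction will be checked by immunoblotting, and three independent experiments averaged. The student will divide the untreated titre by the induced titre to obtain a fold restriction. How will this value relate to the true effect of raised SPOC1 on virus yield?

I'll start with what differs between the two groups. One has extra SPOC1, but it also spends 60 to 84 hours in doxycycline, and the ratio captures both effects. Normally I wouldn't worry much, because inducible systems usually need only about 0.1 to 2 µg/ml. Here the dose is 200 µg/ml, roughly 0.4 mM and at least a hundred times higher.

Is that enough to matter? Doxycycline inhibits mitochondrial translation at a few to tens of micrograms per millilitre, and at 200 µg/ml for days I would expect marked growth inhibition and probably cell death. Adenovirus depends heavily on host metabolism and protein synthesis, so fewer, sicker cells should make less virus. Even a halving of yield would double the apparent restriction, and a larger loss is quite plausible. Equal seeding doesn't prevent this, and the immunoblot only confirms induction. Correcting for cell number would still miss reduced output per cell.

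I also wonder whether SPOC1 itself could slow growth. It might, but there are only 12 hours before infection, and at this multiplicity most cells will be infected at once and largely stop dividing anyway. That should shift cell numbers only modestly compared with the drug's effect.

So I expect the ratio to overstate restriction by SPOC1, possibly greatly, and it could show apparent restriction even if SPOC1 did nothing. Its excess can't be calculated from this design. I would first check whether 200 ng/ml was intended, then find the lowest dose that induces well, probably around 1 µg/ml or less. I would also infect parental or empty-vector U2OS cells with and without that dose, and count viable cells at infection. If the drug alone leaves yield essentially unchanged, the untreated-to-induced ratio becomes a fair measure of the effect of raised SPOC1.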